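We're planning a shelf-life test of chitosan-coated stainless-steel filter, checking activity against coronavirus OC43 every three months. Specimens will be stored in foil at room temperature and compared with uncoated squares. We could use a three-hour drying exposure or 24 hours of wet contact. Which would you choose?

Your measure is a difference from a reference that may be active too, and shared activity cancels out. Fly researchers face this when a disabled nerve-blocking protein, possibly retaining some function, nudges neuron branching the same way as the working version. Here, active steel could make fresh and expired coatings both look ineffective.

Choose drying. Over 24 wet hours, bare steel filter can reduce recoverable OC43 by around 4.5 log beyond normal decay, so a negligible reduction wouldn't mean your coating had expired. Brief drying can avoid that activity. Leave 75 µL on each square, uncovered in the safety cabinet, until dry. At every time point, include three plastic dishes exposed equally long, and verify that bare steel gives similar titres before tracking the coating's reduction.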